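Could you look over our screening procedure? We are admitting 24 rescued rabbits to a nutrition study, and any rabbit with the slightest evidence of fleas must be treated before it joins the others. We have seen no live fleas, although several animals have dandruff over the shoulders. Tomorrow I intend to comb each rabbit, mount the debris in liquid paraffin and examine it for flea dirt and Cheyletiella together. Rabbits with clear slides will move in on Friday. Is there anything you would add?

Clearing rabbits on their slides alone could pass lightly contaminated animals as flea-free. One or two fragments of flea dirt are easily overlooked among skin scales in oil. Flea dirt is mostly dried blood, however, so on wet paper a tiny fragment can spread into an obvious stain. In dogs without visible fleas, expect microscopy to miss roughly half of the positives that the two tests find together. Paper misses some too, so use both.

1. Comb each rabbit all over above a clean surface. Keep bloody crusts out of the sample.
2. Remove the hair and halve the debris before adding any liquid, because the same material cannot serve both tests. Do this even if the debris looks clean.
3. Scatter one half on white blotting paper, add three drops of water and let it dry for ten minutes.
4. While you wait, mount the other half in liquid paraffin. Scan the entire coverslip in rows at ×40 total magnification, with moderate light and the condenser lowered. Look for dark red commas or round particles, and for mites and eggs.
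5. Tap the back of the paper to shed the debris, and look for reddish halos.
6. Count a rabbit as positive if you find even one halo or one characteristic particle. Write "not detected" only when both halves are negative, and record mites from the slide.

When only the paper is positive, check the rabbit for scratched or bleeding skin, since its own blood would also stain. Halving leaves less material for finding Cheyletiella, so comb again if a scaly rabbit has no mites on its slide.

The evidence for paper's advantage is limited and comes from dogs. Keep the two results in separate columns to see what each adds in rabbits, remembering that a lone particle can land in either half by chance.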